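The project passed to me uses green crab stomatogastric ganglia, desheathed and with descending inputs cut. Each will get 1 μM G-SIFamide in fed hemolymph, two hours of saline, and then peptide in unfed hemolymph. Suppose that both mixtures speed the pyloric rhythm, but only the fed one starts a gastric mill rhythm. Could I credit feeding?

One condition always meets previously treated tissue, and treatments often lose force with exposure. Even yeast initially killed off in large numbers by fluconazole with cyclosporin A can regrow within three days, for unexplained reasons. If my peptide's effect also wanes, unfed hemolymph will look weak merely by coming last.

In Cancer borealis, one such application suppresses gastric mill activation for hours and spares the pyloric response. I can only suspect this in green crabs, but I couldn't yet credit feeding. I will pilot the fed mixture twice, two hours apart, watching for inferior cardiac neuron bursts of at least a second. Unless the rhythm returns undiminished, I will randomize each ganglion to one feeding state and one 15-minute peptide exposure.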